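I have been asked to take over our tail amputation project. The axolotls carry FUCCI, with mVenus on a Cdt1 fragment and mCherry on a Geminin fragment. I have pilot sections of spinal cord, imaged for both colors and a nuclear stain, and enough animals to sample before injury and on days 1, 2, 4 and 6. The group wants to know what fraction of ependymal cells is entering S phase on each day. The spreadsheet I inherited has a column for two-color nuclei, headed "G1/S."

That heading assumes more than the colors can tell me. With this reporter, the Cdt1 probe returns before division, so a cell is double-positive at G1/S and again at G2/M through mitosis. The column overcounts G1/S by however many cells are in the second window. The pilot is already fixed, so I will relabel its counts "G1/S or G2/M."

For the new animals, EdU can show which cells have replicated. A short pulse would miss both groups, since one has not detectably started and the other has finished. I need a pulse longer than G2 plus M, about 9 hours here, but too short for labeled daughters to reach the next G1/S. I will try 12 hours, ending at fixation.

I will pick out mitoses first by their condensed chromatin. Of the remaining nuclei, mVenus alone means G0/G1 and mCherry alone means S/G2. Colorless nuclei stay unassigned, and if they are common I will look for silencing or signal loss. Double-positive nuclei are G1/S if they lack EdU and G2/M if they have it. Each animal's G1/S fraction is then its double-positive fraction multiplied by the EdU-negative share of that class.

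Before trusting this, I need to see EdU in mitoses and most mCherry-only nuclei, and in almost no mVenus-only nuclei. Unlabeled mitoses mean I should lengthen the pulse. Many labeled mVenus-only nuclei mean I should shorten it.

The correction may be small during a wave of S phase entry, but I cannot assume that for uninjured cord, so every time point gets its own split. I will only suggest synchrony if a transient peak accompanies falling G0/G1 and precedes rising S/G2 and mitosis.

Other labs have had mixed results, so I will also film our own cells through a full cycle to check the color order.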